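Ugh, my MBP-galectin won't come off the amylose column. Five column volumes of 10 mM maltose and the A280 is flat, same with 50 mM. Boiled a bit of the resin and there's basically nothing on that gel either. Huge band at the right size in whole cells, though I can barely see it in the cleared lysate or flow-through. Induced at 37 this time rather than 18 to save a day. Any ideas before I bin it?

It almost certainly went into inclusion bodies at 37 °C and never reached the column. Run the lysis pellet beside an equivalent amount of supernatant to confirm. If the pellet shows all the host bands too, suspect poor lysis and sonicate again before binning it. Otherwise, I'd regrow:

1. Grow to an OD600 of about 0.5, with 0.2% glucose to suppress amylases.
2. Cool the culture to 18 °C before adding 0.1 to 0.3 mM IPTG, then leave it overnight.
3. Check the cleared lysate on a gel before loading. Your resin should be fine to reuse.

If you must rescue this batch, dissolve the washed pellet in 8 M urea with DTT, refold by dilution and select active protein on lactose agarose. Regrowing is usually quicker, though.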